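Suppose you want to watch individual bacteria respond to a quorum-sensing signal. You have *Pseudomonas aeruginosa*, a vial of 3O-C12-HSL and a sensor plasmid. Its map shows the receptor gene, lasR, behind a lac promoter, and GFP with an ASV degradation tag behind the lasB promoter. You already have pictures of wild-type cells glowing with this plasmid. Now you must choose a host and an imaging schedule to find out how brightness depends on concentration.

Many of you would delete both the synthase and the receptor, since the plasmid carries lasR. But a gene on a map may never be adequately expressed. In this organism, Plac-lasR can yield no detectable activity, and your wild type could be glowing through its own receptor. So delete lasI and leave chromosomal lasR alone. Before trusting any lasR deletion, test it alongside that host for six hours, with and without 1 µM signal.

You might also trust the tag to make GFP vanish quickly. Be prepared for a half-life near six hours. The half-time to steady state is ln(2)/(k + µ), where k is the decay rate and µ is the growth rate. Image for at least six hours, and allow longer for cells to go dark again.

What about dose? Midpoints range from several nanomolar to hundreds, so 1 µM is no guaranteed ceiling. Space a pilot logarithmically from 1 nM to 10 µM or beyond, establish the plateau, and then crowd your points around the midpoint.

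Findings vary among laboratories, so verify all three points in your own system.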